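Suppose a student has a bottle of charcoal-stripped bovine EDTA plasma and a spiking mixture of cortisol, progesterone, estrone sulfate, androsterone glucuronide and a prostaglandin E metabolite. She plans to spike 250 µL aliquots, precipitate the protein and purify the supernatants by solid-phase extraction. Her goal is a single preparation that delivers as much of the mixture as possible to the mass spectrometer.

**Question 1. What should happen to the plasma before precipitation, and why do the usual choices fall short?**

It should be briefly digested with proteinase K. In spiked, stripped plasma, this raises recovery of steroids, conjugates and prostaglandin metabolites. Precipitating straight away forgoes that gain. Pretreating with phosphoric acid, although intended to release bound compounds, actually lowers recovery.

**Question 2. Does the improvement prove that the enzyme releases hormones from proteins?**

No. That explanation is plausible, because plasma steroids are largely protein-bound and could be carried into the pellet. However, the digestion step also brings calcium, which stabilizes the enzyme, and warm shaking, and these could produce the gain themselves. She does not need to settle the cause, since the complete step works under either explanation.

**Question 3. What exactly should she do at the bench?**

She should use HLB sorbent, because MAX sorbent and MTBE extraction lose conjugates. The following acid-free procedure should return, on average, around three quarters or more of each class.

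1. She mixes each spiked aliquot with 10 µL of 50 ng/mL internal standards at 4 °C for 5 minutes.
2. She adds 5 µL of 20 mg/mL proteinase K and 5 µL of 0.25 M calcium chloride, then shakes at 2000 rpm and 37 °C for 15 minutes.
3. She adds 125 µL of 0.1 M zinc sulfate and 250 µL of cold methanol. At 4 °C, she shakes at 1200 rpm and then centrifuges at 3220 × g, for 10 minutes each.
4. She combines 375 µL of supernatant with 225 µL of water, lowering methanol to about 25% so that polar analytes are retained.
5. She conditions 10 mg of HLB with acetonitrile and then water, loads the sample, washes with water and then 5% acetonitrile, and elutes with acetonitrile. Every solvent step uses 500 µL.
6. She dries the eluate under nitrogen at 45 °C and takes it up in 100 µL of methanol/water (2:3) for injection.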